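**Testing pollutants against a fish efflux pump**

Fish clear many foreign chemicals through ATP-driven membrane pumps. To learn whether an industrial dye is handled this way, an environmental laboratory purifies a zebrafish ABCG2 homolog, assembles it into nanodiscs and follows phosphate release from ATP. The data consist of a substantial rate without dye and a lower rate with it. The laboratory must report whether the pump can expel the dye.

A measured hydrolysis rate is a weighted average of empty and loaded cycles: v = (1 − f) × v_empty + f × v_loaded, where f is the fraction cycling with compound bound. A transported compound thus lowers activity whenever its cycle is the slower one, and a membrane environment that hastens empty cycling can reverse its apparent effect.

In human ABCG2, topotecan stimulates in liposomes yet suppresses in nanodiscs, probably by delaying closure of the nucleotide-binding domains. The high nanodisc rate is no ceiling, since estrone-3-sulfate still increases it. How widely this pattern extends is unknown, but a decrease alone cannot rule out export of the dye.

The analyst should first assay a range of dye concentrations alongside solvent, stimulator and inhibitor controls on one preparation. Suitable starting concentrations are 2 mM ATP and 10 mM MgCl₂, at a temperature the fish protein tolerates. The direction is then confirmed in an independent reconstitution, and the series is repeated in proteoliposomes, with both absolute and relative rates compared. Finally, dye uptake into vesicles is measured with and without ATP. This last measurement determines the classification.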